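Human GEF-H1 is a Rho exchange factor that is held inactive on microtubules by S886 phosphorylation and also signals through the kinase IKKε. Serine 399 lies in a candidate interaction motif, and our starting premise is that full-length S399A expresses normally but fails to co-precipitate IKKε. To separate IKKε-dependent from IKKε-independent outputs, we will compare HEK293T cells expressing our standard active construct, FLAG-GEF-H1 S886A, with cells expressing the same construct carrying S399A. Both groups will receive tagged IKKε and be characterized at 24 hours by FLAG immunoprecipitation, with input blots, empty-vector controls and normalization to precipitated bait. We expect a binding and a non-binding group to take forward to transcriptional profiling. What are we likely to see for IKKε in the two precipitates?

Your S886A precipitate should contain IKKε. The harder prediction is the double mutant, because your premise concerns S399A in a protein that can still be restrained through S886, and your experiment removes that restraint.

Unequal expression and sticking to the beads are covered by your inputs, bait normalization and empty vector. Endogenous GEF-H1 could bridge the mutant to IKKε, but transfected bait should greatly outnumber it, limiting that contribution.

What matters more is why S399A fails to co-precipitate. It could destroy an indispensable contact, but a candidate motif does not establish that. It could also weaken one of several contacts, or hinder the release of GEF-H1 from its inactive state. S886A could compensate for the first of these and bypass the second.

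Some illustrative numbers show how easily this could happen. Suppose wild-type bait has a bound-to-free ratio of one, and S399A weakens binding twentyfold. Occupancy falls from 50% to about 5%, which could look negative after washing. If S886A makes tenfold more of the protein accessible, with IKKε in excess, occupancy becomes about 90% for S886A and 33% for the double mutant. The stronger binder approaches saturation while the weaker one catches up, so a tenfold difference shrinks to less than threefold. Overexpressing both partners favours this regime. Washing could still strip a rapidly dissociating complex, but that would not show that it was absent in cells, where brief kinase encounters can be enough to signal.

I would therefore expect IKKε in both precipitates, possibly less with S399A/S886A, although a truly essential contact at S399 would still give you a negative. Residual binding over 24 hours could drive transcription that you would then misclassify as IKKε-independent.

Treat the immunoprecipitation as a test of whether the defect survives activation, running wild type and S399A alone beside your two constructs. Hold the transcriptional profiling until the double mutant has been shown to bring down no more IKKε than background.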